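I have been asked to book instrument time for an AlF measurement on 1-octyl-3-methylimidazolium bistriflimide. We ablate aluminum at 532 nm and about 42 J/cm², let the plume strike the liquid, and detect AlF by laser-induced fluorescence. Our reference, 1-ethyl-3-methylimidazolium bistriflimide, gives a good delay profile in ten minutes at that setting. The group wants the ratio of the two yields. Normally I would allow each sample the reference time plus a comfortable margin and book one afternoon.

Is there anything here that could turn an afternoon into a week? That can happen when the anion changes. Triflate carries CF₃ groups much as bistriflimide does, yet gives only about a tenth as much AlF or less, so a different anion needs its own measured response before I can budget for it.

Both of my liquids are bistriflimides, though. The reference already tells me how this anion responds, and I have no need for a separate pilot.

Only the alkyl chain changes. It covers some fluorine, but at high fluence I expect to lose only about a fifth of the signal, probably because the projectiles penetrate the alkyl layer. With a signal ratio r near 0.8, the averaging time grows by 1/r if shot noise dominates or 1/r² if background does. That means roughly 13 to 16 minutes, so twenty per profile should do. The estimate comes from one apparatus, and my first pair of scans will check it.

I will book the afternoon, alternate the liquids at identical fluence, and integrate each profile up to just before wall-scattered AlF returns.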